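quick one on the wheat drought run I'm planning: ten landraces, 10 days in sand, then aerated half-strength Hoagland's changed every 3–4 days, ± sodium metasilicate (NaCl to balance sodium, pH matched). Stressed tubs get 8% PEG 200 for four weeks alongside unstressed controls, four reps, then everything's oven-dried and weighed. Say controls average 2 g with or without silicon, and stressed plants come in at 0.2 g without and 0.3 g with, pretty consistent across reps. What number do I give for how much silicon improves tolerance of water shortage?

The arithmetic is simple: stressed plants retain 10% of control weight without silicon and 15% with it. That is a 50% increase in stressed weight, or about 6% of the lost growth recovered. Calling it tolerance of water shortage requires that the PEG acts mainly by withholding water.

Large PEGs, such as 6000 or 8000, are mostly excluded by root cell walls, so they lower the water potential outside the plant and make a reasonable, if imperfect, drought substitute. PEG 200 is small enough to pass through the walls, enter roots and travel in the transpiration stream. Over four weeks, with the solution regularly renewed, it will accumulate in leaves, where it alters internal osmotic relations and can injure tissue. The exposure is large: 8% is about 0.4 mol/L, giving roughly −1 MPa. There will be real osmotic stress, especially early, but the 90% growth loss would probably include substantial damage from absorbed PEG.

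That damage does not cancel between the silicon treatments. Silicon can strengthen root barriers and change transpiration, so it could improve growth by reducing PEG entry, a benefit with no counterpart in dry soil. The entire effect is only 0.1 g against a loss of 1.8 g, so slight relief of PEG injury could account for all of it. Retained PEG also largely survives oven drying and adds to these small weights. Consistent replicates cannot separate these explanations.

No number for water-shortage tolerance can be taken from this design. It would support only the statement that silicon raised dry weight by 50%, from 10% to 15% of control, under 8% PEG 200. Since the run is still being planned, switch to PEG 6000 or 8000, introduced gradually to a measured water potential (8% will be far milder with these), or use controlled soil drying, and calculate the same ratios from that.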